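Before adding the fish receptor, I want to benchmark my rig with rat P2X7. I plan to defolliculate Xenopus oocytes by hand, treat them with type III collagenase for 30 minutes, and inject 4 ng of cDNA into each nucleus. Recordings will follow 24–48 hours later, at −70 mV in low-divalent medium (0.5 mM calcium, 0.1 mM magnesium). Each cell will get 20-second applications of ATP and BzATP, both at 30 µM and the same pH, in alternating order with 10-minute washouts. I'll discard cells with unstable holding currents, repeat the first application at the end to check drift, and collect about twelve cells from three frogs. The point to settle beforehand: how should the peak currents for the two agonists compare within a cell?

Comparing within a cell cancels expression level, but it wouldn't cancel a native current that favoured one agonist. Oocyte purinergic responses come largely from follicle cells, which your manual stripping and collagenase should remove. Low divalents can also open endogenous hemichannels, but at 0.5 mM calcium and −70 mV this should mostly be a modest standing leak. Any residual agonist response is likely to be tens of nanoamps at most, against roughly hundreds to thousands through expressed P2X7. It could blur the small ATP response but would not reverse the ranking. A few uninjected cells would show its size.

Application history doesn't cancel perfectly either, because P2X7 currents can grow with repeated stimulation. Your alternating order, washouts and final repeat should expose that, and it is unlikely to rival the difference in potency. In low divalents, rat P2X7 has a half-maximal concentration of roughly a few to ten micromolar for BzATP, versus around a hundred or more for ATP.

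You should therefore see a much larger inward peak with BzATP in essentially every expressing cell, at least severalfold and quite possibly tenfold or more. At 30 µM, BzATP is well up its concentration-response curve while ATP is near the foot, so the ratio mainly reflects potency and won't tell you their relative maximal responses.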